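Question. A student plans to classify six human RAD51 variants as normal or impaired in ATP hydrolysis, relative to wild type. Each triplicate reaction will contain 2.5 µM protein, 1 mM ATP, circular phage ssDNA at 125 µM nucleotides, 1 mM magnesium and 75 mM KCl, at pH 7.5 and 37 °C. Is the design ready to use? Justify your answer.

Model answer. The design supplies one partner in great excess and assumes that the response levels off. Responses often reverse instead, because lopsided proportions can favour unproductive arrangements. Thus a polymer given too much of a short crosslinker softens more readily on heating, probably because the linkers close into rings instead of bridging chains.

Here the oversupplied partner is DNA, at 125/2.5 = 50 nucleotides per protomer. The wild-type benchmark will read low. Since variants need not be slowed equally, impaired ones may be classified as normal.

The design needs revising, because human RAD51 ATPase has an ssDNA optimum, beyond which wild type can resemble a variant with about 60% of its turnover. Dispersal into shorter filaments is a possible but unproven explanation. The student should compare proteins near three nucleotides per protomer, here 7.5 µM, and titrate each through 0, 1, 2, 3, 4, 6, 10 and 30 at fixed protein and ATP. A reduced peak at the wild-type ratio, unrescued by more DNA, counts against weak binding. A peak displaced towards more DNA suggests defective binding or assembly, which should be tested independently.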